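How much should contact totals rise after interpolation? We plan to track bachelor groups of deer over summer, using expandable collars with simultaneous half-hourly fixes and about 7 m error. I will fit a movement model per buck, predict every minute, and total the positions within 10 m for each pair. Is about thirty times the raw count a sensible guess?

That guess assumes that you are sampling the same distances more often. But fitting objects one by one also moves them relative to each other, which matters when the threshold is close to the location error.

Your totals will be inflated simply by having thirty times as many steps. Underneath, bucks that travel together may lose recorded contacts, probably because their smoothed tracks are pulled slightly apart. A large total could make a real loss look like better detection.

There is no dependable multiplier. Score each half hour once if any minute is close, then compare daily rates with the raw ones for each pair. Expect new links between bucks that rarely meet, but be ready for some companions' rates to drop even with this scoring. Tabulate changes within and between groups separately, and publish the raw rates too wherever companions' contacts have gone missing.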